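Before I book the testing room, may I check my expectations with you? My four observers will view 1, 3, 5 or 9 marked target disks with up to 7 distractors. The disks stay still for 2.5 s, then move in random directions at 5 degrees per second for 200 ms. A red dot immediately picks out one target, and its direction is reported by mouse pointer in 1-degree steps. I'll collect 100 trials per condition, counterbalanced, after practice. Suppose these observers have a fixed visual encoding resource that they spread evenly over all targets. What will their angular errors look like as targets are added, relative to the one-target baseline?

With an even split, each of N targets gets 1/N of the resource. If precision, meaning inverse variance, is proportional to that share, the standard deviation of encoding error grows as the square root of N.

Could observers beat that by naming directions and rehearsing the words? They would have to label several directions from 200 ms of motion, and naming even one takes roughly that long or longer. The stationary preview reveals no directions, and the immediate cue leaves no interval to rehearse through. Words will not materially change the pattern.

Pointing adds a roughly constant variance, which will make the measured ratios somewhat smaller than the encoding ratios. Very broad errors will also begin to wrap around the circle.

So expect errors centred on the true direction at every load, smallest with one target and widening steadily, with no initial plateau up to a capacity limit. For 3, 5 and 9 targets, the encoding spread should be roughly 1.7, 2.2 and 3 times baseline.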